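Analysts of gene splicing reasonably expect that subtracting a gene's overall change from the change in one of its segments leaves only splicing. With certain pairings of array algorithms, however, the overall change is exaggerated. Ordinary segments then seem to be dropped from genes that go up and retained in genes that go down.

Yeast geneticists make a similar bet when they score DNA repair against colonies from a circular plasmid that needs no mending. If that plasmid carries repeats from chromosome ends, it can fail in mutants deficient in the enzyme Pif1, probably owing to those repeats. Low control counts overstate repair. Both corrections go wrong because the benchmark varies unexpectedly with the conditions compared.

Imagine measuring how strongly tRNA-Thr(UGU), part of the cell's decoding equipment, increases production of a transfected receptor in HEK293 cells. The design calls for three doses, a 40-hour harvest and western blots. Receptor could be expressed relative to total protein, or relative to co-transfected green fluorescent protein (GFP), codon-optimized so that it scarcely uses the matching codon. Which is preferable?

The second benchmark is a single product of the very process under test, and if it responds, the correction will remove real signal. Whereas the failing yeast plasmid inflates a result, rising GFP would act like the exaggerated gene estimate. The receptor's increase would shrink, vanish or even appear as a loss.

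Choose total protein. Although standard decoding rules suggest otherwise, this tRNA boosts optimized GFP in HEK293 cells, perhaps by pairing more flexibly than those rules allow. Other tRNAs and cell lines need their own tests. Calculate receptor and GFP separately per total protein, each against its zero-dose value. Because this gives up GFP's correction for delivery, average independent transfections, and measure plasmid uptake if systematic differences seem likely.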